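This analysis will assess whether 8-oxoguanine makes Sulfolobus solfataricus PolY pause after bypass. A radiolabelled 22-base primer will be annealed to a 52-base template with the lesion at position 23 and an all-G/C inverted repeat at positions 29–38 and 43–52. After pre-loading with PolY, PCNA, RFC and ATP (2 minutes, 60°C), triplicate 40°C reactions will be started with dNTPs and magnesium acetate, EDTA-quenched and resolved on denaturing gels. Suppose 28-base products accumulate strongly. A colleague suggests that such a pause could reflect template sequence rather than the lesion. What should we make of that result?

Let's draw the template. Positions 29–38 pair with 43–52, giving a ten-base-pair G/C stem with a four-base loop. A 28-base product ends exactly where PolY must start opening that stem.

Now we compare energies and times. The hairpin is worth roughly 15–20 kcal/mol at 40°C and probably melts above 85°C, so pre-loading at 60°C won't remove it. It refolds in milliseconds or less, whereas PolY needs roughly tenths of a second to seconds per nucleotide and displaces strands poorly. PCNA helps retain the polymerase but is no helicase. Essentially every template therefore presents a barrier.

Could the lesion still act here? It lies five base pairs behind the primer end, within the polymerase's likely footprint, so a contribution is possible. However, 8-oxoguanine distorts DNA only modestly, and we would expect its strongest effects around positions 23–25.

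Our colleague is probably right: the band most likely marks stalling at the hairpin and should persist with ordinary G at position 23. We should run time courses with G and 8-oxoguanine, each on this template and one with the repeat disrupted by changing positions 43–52. Only pausing beyond that in the matched G control can be assigned to the lesion.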